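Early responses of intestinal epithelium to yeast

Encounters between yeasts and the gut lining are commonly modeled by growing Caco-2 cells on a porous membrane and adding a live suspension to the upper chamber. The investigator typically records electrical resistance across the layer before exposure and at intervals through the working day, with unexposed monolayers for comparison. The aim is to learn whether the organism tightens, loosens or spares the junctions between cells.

Resistance alone cannot distinguish these outcomes. It tends to increase for approximately six hours with benign and pathogenic yeasts alike, sometimes while junction proteins are being lost. An early increase thus establishes neither tightening nor an intact barrier. The settled, dividing yeast may themselves impede current, although metabolic causes remain possible.

While yeast are present, measure the passage of a tracer. Introduce Lucifer Yellow apically at 1 mg/mL with the suspension. Record basal fluorescence, F, initially and every hour for at least seven hours, exciting at 425 nm and detecting at 540 nm. Because healthy layers also pass some dye, normalize to controls:

Relative flux = 100 × (treated F(t) − F(0)) / (control F(t) − F(0)).

Results reproducibly above 100 signify leakage, and those below it support tightening. An early absence of difference is uninformative. Verify that the cells survive, and corroborate with ZO-1 and occludin blots.

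Resistance remains appropriate before inoculation and for sterile-filtered supernatants, and later declines are still meaningful. Evidence for the bias is limited to a few yeast species on Caco-2 without mucus or flow. In other models, check by measuring flux and resistance together.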